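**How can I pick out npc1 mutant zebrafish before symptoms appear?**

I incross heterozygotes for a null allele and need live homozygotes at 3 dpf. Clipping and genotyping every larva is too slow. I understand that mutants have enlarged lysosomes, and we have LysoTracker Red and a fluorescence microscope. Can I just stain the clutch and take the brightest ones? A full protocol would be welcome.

The signal you see reflects both the dye that went in and the dye that has since left. All genotypes load well, so mutants start out only marginally brighter. With three siblings for every mutant, picking at that stage lets in many wrong fish. In clean water, however, siblings lose the signal from their olfactory placodes while mutants keep it for several hours. You should sort on that difference.

1. Rinse the clutch twice in egg water. Take a separate dish of known wild types through every step.
2. Dilute 1 mM LysoTracker Red DND-99 stock 1:1000 to give 1 µM, and stain for one hour in the dark.
3. Rinse three times.
4. **Wait two hours with the larvae in dye-free egg water**, protected from light at 28.5°C. This is the essential step, however thoroughly you rinsed.
5. Anesthetize a few at a time in 0.16 mg/ml tricaine. In the red channel, find the two placodes in front of the eyes.
6. Look at the wild types first. If they have not faded, replace the water and give everything more time.
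7. Keep the larvae whose placodes are still strongly lit, rinse off the anesthetic and plate them.

Budget a little over three hours before sorting, and stagger big batches so that each gets the same wait. Roughly a quarter should be positive. Many more than that suggests the washout is unfinished.

Your picks should be almost all homozygotes, but the supporting data are sparse, including on whether staining affects development. Run a pilot, scoring at one, two and three hours, and genotype both bright and dim fish. Choose your interval by purity (mutants picked divided by larvae picked) and recovery (mutants picked divided by all mutants). Repeat that check for other ages or weaker alleles, and do not rely on the stain to distinguish carriers from wild types.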